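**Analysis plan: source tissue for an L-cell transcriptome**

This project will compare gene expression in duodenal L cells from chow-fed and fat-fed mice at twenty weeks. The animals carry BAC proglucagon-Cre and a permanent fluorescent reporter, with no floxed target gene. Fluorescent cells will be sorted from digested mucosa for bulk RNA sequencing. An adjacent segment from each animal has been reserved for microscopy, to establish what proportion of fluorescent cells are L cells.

**Rationale.** In adults, this driver also labels hormone-negative mesenchymal cells of the villus core. Counting epithelium alone would overstate purity, and sorting on fluorescence could pass off stromal transcripts as L-cell transcripts.

**Staining.** Sections will be stained for GLP-1, vimentin and α-smooth muscle actin. Both mesenchymal markers are required because the labelled stroma is heterogeneous. Chromogranin A, HuC/D and CD45 would leave it unclassified.

**Scoring.** Lamina propria and epithelium will both be primary compartments. Because labelling is clustered, many villi will be sampled per animal. Identity will rest jointly on position, morphology and hormone content in confocal stacks. Vimentin alone will not exclude a cell, since roughly one in eight upper intestinal L cells expresses it.

**Outcomes.** With D denoting reporter-positive GLP-1 cells, coverage is D divided by all GLP-1 cells. Specificity is D divided by all reporter-positive cells, including stroma. We will also record the proportion of villi with labelled cores. The stromal share is poorly established, so it will be measured under each diet.

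**Decision.** If cores are labelled, epithelium will be separated from stroma before sorting.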